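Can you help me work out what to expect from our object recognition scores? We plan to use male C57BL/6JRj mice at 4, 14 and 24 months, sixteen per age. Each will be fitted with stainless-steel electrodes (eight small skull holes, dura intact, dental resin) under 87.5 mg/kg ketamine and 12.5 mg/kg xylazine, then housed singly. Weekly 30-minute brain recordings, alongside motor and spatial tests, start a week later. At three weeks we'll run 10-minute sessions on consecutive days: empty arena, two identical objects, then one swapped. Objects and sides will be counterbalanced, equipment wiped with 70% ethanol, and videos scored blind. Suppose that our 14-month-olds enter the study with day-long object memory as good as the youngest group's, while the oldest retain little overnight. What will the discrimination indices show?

I'm comparing 24-hour memory in implanted, singly housed mice, so I first wonder whether identical treatment really cancels across ages. Older brains can recover more slowly from anaesthesia and surgery, which could give the 14-month-olds a deficit they didn't arrive with. But it would have to persist for three weeks after surgery that spares the dura. Such effects are usually strongest in the first days and in very old animals, so I doubt it would separate the younger groups. Isolation might weaken discrimination somewhat, but I have little reason to expect it to single out middle age.

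I also wonder about older mice exploring less. Dividing by total exploration cancels much of that at testing, although it can't compensate for poor initial sampling. Ten minutes should usually suffice at 14 months, and the familiarisation videos will let me check.

Taking the index as novel minus familiar time over their sum, I expect similar positive scores at 4 and 14 months, roughly 0.2–0.4, and scores near zero at 24 months. I would compare each group with zero as well as across ages, and read the oldest group's result as poor overnight retention, provided they explored the objects adequately.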